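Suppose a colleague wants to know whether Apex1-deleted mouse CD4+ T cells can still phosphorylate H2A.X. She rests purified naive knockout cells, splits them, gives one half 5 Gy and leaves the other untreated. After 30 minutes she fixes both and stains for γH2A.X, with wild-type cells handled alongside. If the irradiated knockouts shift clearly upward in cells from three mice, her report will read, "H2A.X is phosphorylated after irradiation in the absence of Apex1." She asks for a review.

Her design supports that sentence.

Trouble with this stain arises when its brightness is used to rank DNA damage in proliferating T cells with and without Apex1. In mouse lymph nodes, the knockouts can be dimmer despite carrying many more abasic sites. Results vary among labs, so people making that comparison need to check the direction and count the lesions.

Her claim, however, concerns only whether the phosphorylation occurs. That modification is exactly what the antibody detects, and each irradiated sample has an untreated partner from the same mouse. She draws no conclusion about how much damage either genotype carries. She can follow the ordinary procedure.

1. Split each cell preparation into equal aliquots, so that the paired samples start out alike.
2. Irradiate one aliquot, and keep the other out of the incubator for the same length of time.
3. Return both to 37 °C, adding a fixable viability dye toward the end of the 30 minutes.
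4. Wash, fix and permeabilize all samples together, because differences in timing can alter a phosphorylation signal.
5. Stain equal cell numbers for CD4 and γH2A.X with the same antibody mix. Include her usual fluorescence-minus-one control to show the background.
6. Acquire every tube with the same settings, and gate on live, single CD4+ cells.
7. Overlay the irradiated and untreated histograms for each mouse, and record the median intensities. The wild-type pair serves as the positive control for irradiation and staining.

A clear upward shift in the irradiated knockouts from all three mice answers her question. With that result, she should show the paired histograms and report that H2A.X is phosphorylated after irradiation without Apex1, just as she has worded it.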